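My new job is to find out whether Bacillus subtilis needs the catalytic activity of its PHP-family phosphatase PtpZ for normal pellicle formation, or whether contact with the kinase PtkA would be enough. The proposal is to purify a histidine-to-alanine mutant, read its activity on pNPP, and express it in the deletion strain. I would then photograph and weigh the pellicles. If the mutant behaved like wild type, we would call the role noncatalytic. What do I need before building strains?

The whole argument rests on the mutant being unable to dephosphorylate PtkA, and pNPP cannot tell me that. In the same family, Php1 H64A is inactive on pNPP, phosphotyrosine and a phosphopeptide, yet strips its partner kinase about as fully as wild type in an endpoint assay in vitro. With a mutant like that, I could mistake rescue by residual activity for scaffolding.

I will therefore make several mutants, including the equivalents of Php1 H27A, H155A and R158A. Those are inactive on both kinds of substrate in Php1, which makes them good candidates to test in PtpZ. I will purify them, along with wild type and phosphorylated PtkA.

Next I need conditions where wild type works. I will start with 5 µg of phosphatase and 5 µg of PtkA in 50 µl of 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 5 mM DTT and 1 mM MnCl2, for two hours at 37°C. If wild type leaves the phosphate on, I will fix the conditions before judging any mutant. Even normal Php1 looks inactive on pNPP at pH 7.0 or without a suitable metal.

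Then I will run all the mutants beside wild-type and no-enzyme tubes, and immunoblot for phosphotyrosine and total PtkA. For each lane, I divide the first signal by the second, then divide by the same ratio from the no-enzyme lane. That gives the fraction of phosphate remaining, which should be near one for a dead mutant.

A partly active mutant could match wild type at this endpoint. Comparing rates would take a time course with diluted enzyme, but I can skip that because any phosphate removal disqualifies a candidate.

I will take a mutant that leaves PtkA phosphorylated, put it into the deletion strain in parallel with wild type, confirm that it is present and folded, and grow the pellicles from those strains.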